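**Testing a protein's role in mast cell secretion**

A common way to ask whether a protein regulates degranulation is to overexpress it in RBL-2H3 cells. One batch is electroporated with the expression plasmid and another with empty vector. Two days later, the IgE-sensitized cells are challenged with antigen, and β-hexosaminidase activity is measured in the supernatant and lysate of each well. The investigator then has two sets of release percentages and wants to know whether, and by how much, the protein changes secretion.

Each percentage arises from all the cells in a well, including those that never took up DNA. When half express the construct, roughly half its effect disappears, and a real regulator can look inactive.

Brief G418 selection reduces this dilution. Although stable lines take a week or more, a single day can raise the expressing fraction from about half to nearly 90%.

Use plasmids with a mammalian neomycin-resistance cassette, and electroporate at least twice the usual number of cells. Allow 24 hours of drug-free recovery, then apply 0.6 mg/ml G418 until 48 hours, treating the empty-vector control identically. Wash away dead cells, replate equal numbers of viable survivors, sensitize and stimulate. Calculate release as supernatant activity divided by supernatant plus lysate activity, and include unstimulated wells for each construct.

The evidence comes from one laboratory using one line and dose, so first check enrichment by flow cytometry with an EGFP plasmid carrying the cassette. Expect about a tenth of survivors to remain negative, and include a known enhancer before accepting a negative result.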